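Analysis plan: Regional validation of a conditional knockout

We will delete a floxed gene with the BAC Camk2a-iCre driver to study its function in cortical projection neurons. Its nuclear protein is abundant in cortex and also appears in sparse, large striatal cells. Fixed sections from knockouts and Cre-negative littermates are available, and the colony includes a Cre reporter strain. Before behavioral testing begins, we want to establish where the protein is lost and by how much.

The sparse striatal cells may be cholinergic interneurons, and we will treat them as targeted until shown otherwise. Although this driver is known for projection neurons, it also recombines in about 80% of striatal cholinergic cells. Validating cortex alone could therefore miss the removal of most of the striatal protein.

1. We will confirm the exact line from colony records, because independently made Camk2a drivers can differ.
2. We will co-stain controls for the protein and choline acetyltransferase (ChAT). The fraction of protein-positive striatal cells that contain ChAT is f. We will also record the fraction of ChAT cells that contain the protein.
3. We will cross the driver to the reporter and measure r, the fraction of ChAT cells that are labeled. Scoring must start from ChAT cells, since they make up under 2% of striatal neurons and disappear among labeled spiny neurons.
4. We will predict the knockout-to-control ratio of positive nuclei as 1 − f × r. This assumes that other expressing cells are spared and old protein has cleared. If f approaches 1 and r is 0.8, about one fifth should remain.
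5. We will measure positive nuclei per square millimeter in matched cortical and striatal sections, using the mouse as the unit of analysis. These counts take precedence over the prediction, because our locus may recombine more or less readily than the reporter.
6. We will count ChAT cells separately. Preserved density with protein loss will indicate deletion in surviving neurons. Reduced density will suggest cell loss or marker downregulation.

The expected rate rests on limited evidence from the rostral dorsal striatum of young mice, so our own r will replace it. If both regions lose the protein, we will describe the animals as having cortical and cholinergic deletion, and will assign behavioral effects to a population only after a more selective manipulation.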